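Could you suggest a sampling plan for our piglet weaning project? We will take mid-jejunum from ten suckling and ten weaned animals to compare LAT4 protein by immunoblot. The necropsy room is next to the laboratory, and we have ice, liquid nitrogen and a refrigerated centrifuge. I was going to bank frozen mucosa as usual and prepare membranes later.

Isolate villi from fresh tissue on necropsy day. Scraping off mucosa probably exposes broken cells to digestive proteases, and LAT4 can become unblottable despite rapid freezing.

Working on ice with protease and phosphatase inhibitors, wipe away mucus and wash small pieces vigorously three times in PBS without calcium or magnesium. Rotate them in cold PBS plus 2 mM EDTA for 30 minutes, replace the liquid with fresh PBS, and invert to free the villi. Pellet these before lysis.

Support comes from unquantified mouse work, so confirm full-length LAT4 with few fragments in a spare piglet first.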